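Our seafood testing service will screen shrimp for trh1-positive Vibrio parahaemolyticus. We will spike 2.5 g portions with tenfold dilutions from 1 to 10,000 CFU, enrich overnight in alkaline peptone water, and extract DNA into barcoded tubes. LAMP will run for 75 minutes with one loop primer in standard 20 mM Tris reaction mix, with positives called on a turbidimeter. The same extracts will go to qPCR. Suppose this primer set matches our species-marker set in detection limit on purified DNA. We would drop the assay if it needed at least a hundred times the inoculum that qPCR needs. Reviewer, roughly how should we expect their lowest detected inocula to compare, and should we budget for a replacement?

What reaches either reaction is the population after overnight growth, so I need to start there. V. parahaemolyticus multiplies quickly in alkaline peptone water, and even a few viable cells should reach something like ten million per millilitre or more. An ordinary extraction would then deliver thousands of target copies per reaction. LAMP could be ten or a hundred times less sensitive than qPCR on purified DNA and still detect the same starting inoculum.

Matching the species-marker set doesn't give me an absolute detection limit, but it argues against unusually poor trh1 primers. Having only one loop primer slows amplification, though 75 minutes should leave ample time at these template levels. Sequence variation in trh could matter for field isolates, but a spiking strain that amplifies well as purified DNA won't acquire mismatches by growing in shrimp.

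Could the matrix or readout open a gap? Shrimp carries inhibitors, but enrichment and extraction dilute them, and LAMP is generally at least as tolerant as qPCR. The 20 mM Tris would suppress a pH-based colour change, whereas a turbidimeter detects magnesium pyrophosphate, which forms normally in that buffer. Competing flora could restrict growth, but would have to hold the target within the window between the two detection limits across two successive spike levels to trigger rejection. That seems unlikely.

At the bottom of the series, chance matters more. A nominal 1 CFU spike contains no cells about 37% of the time. Those portions will be negative by both methods because the extracts are shared, so this shifts both endpoints together.

I expect LAMP and qPCR to have the same lowest detected inoculum, around 1 to 10 CFU per portion, with LAMP at worst one tenfold step behind. I am fairly confident it will avoid the hundredfold cutoff. Run the comparison as planned, and don't budget for a replacement.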